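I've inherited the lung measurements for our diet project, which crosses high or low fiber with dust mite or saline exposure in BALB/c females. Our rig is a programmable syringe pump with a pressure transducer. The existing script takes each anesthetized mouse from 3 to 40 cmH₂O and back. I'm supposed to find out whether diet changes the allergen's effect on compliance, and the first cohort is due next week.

First I need a visible allergen effect. Reaching 40 sounds thorough, but starting with air inside could make a loss of roughly a third look like 6%. Borrowing an oscillometer would show even less. I couldn't call either null result normal.

So I'll finish each deeply anesthetized mouse with terminal degassing: five minutes on pure oxygen, then five with the trachea closed. I'll reprogram the pump to climb slowly to 40 cmH₂O and withdraw to −10. The descending volume–pressure slope between 7 and 3 cmH₂O is what I'll compare across diets.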